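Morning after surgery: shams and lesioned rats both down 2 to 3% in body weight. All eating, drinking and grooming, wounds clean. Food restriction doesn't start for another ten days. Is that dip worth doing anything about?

No. A 2 to 3% dip the morning after surgery is normal after anesthesia and a few hours of reduced intake, and the matching loss in shams fits that.

Finish the planned analgesia and keep weighing at the same time each day. Most rats regain their preoperative weight within three to five days. Moistened chow on the cage floor is fine if both groups get it.

Call the vet if a rat keeps losing beyond two or three days, approaches 10% loss (or your protocol's limit), stops eating, looks hunched or develops a swollen wound.

Take your free-feeding baseline from the last three days before restriction, so the dip doesn't lower their target weights.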